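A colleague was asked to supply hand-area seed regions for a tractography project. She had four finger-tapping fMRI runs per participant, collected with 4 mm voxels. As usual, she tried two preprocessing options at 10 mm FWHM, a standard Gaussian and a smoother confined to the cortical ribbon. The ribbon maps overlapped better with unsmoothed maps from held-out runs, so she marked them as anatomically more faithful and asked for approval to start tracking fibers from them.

The seeds are not ready. With voxels this coarse, the ribbon smoother averages far fewer values at the same FWHM, so it may just be the milder of two excessive blurs. Score unsmoothed maps against the same held-out runs. Then filter repeated unit-variance white noise on each participant's grid, calculate N = 1/output variance, and add a Gaussian narrowed to the ribbon smoother's median gray matter N. Anatomy earns credit if the ribbon maps beat that Gaussian. If the unsmoothed maps beat both, reconsider the smoothing before tracking any fibers.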